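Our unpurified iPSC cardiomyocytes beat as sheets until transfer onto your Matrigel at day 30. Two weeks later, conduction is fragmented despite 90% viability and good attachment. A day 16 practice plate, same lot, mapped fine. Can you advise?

The likeliest cause is the cells' age at transfer. After about day 20, unpurified iPSC cardiomyocytes can survive and attach well yet form poorly connected clusters. Your successful day 16 plate fits this and makes a faulty Matrigel lot unlikely.

For the next run, replate on days 12 to 18, once coordinated beating appears, using about 5 minutes of TrypLE at 37°C. Let the cells age in their final mapping dishes for at least 10 days. The cutoff is approximate and may vary by line, so compare day 16 and day 30 transfers from one differentiation, mapping both on day 44 at 60 and 100 bpm.

Meanwhile, stain a mapped plate for cTnT, vimentin, Cx43 and nuclei, alongside the practice plate if you kept it. Check the sites of block for other causes:

1. Cardiomyocyte islands with more cTnT-negative cells than the practice plate suggest overgrowth. Select for about four days in glucose-free medium with 4 mM lactate, starting around day 12 to 14, and allow two or three days of recovery. Aim for over 85% cTnT positive by flow before plating.
2. Bare gaps suggest dissociation damage or sparse seeding. Older cultures are embedded in matrix, so loosen them with about 200 U/mL collagenase II for 30 to 60 minutes before brief TrypLE, pipette gently and pass through a 100 µm strainer. Seed 200,000 to 250,000 viable cells/cm² with 10 µM Y-27632 for 24 hours.
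3. Holes or retracting edges that appear late suggest the sheet is pulling off its coating. Keep Matrigel ice cold while diluting, coat for an hour and don't let it dry. Adding fibronectin at 10 to 20 µg/mL may help it hold.

If transfer must stay at day 30, purified cells often still form conducting sheets. Compare purified and unpurified cells from one differentiation and map at both 10 and 14 days. Deterioration only in the unpurified plates would support overgrowth. Should lactate cost you too many cells, magnetic depletion of non-myocytes at transfer is a good fallback.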